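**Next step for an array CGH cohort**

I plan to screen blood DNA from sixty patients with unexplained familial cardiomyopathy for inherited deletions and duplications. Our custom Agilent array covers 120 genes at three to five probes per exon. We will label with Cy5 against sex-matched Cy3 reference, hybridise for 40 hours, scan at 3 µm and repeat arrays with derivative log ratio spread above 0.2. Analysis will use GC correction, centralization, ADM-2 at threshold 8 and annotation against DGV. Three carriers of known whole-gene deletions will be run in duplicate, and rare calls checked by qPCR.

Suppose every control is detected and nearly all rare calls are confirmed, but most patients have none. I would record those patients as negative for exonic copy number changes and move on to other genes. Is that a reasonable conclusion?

A negative result depends on what the array could have called, so let's see what the checks establish. Confirmation by qPCR tells us that the calls are real, but says nothing about missed events. Dye bias and GC waves could obscure changes, although GC correction, centralization and the noise limit address much of that. Blood is suitable for inherited variants, and sex matching takes care of X-linked dosage.

The controls need more thought. A whole-gene deletion shifts dozens or hundreds of probes, whereas a single-exon change shifts three to five. ADM-2 scores an interval roughly as its mean log ratio, multiplied by the square root of the probe count and divided by the noise. With noise at the permitted 0.2, a heterozygous deletion across fifty probes has a log ratio of minus one and scores roughly 35, far above our threshold of 8.

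Now we shrink the event to one exon. An ideal deletion scores roughly 9 to 11, and if the measured ratio compresses to minus 0.8, we get about 7 to 9. A duplication, at an ideal 0.58, scores only about 5 to 6.5 and needs around eight probes to pass. Cleaner arrays would help, and probe weighting will shift these estimates, but an acceptable array could still miss single-exon duplications and some deletions. Perfect controls, excellent confirmation and mostly empty reports are just what an overly strict threshold would produce. They would also occur if such variants were truly rare, so we cannot tell the explanations apart.

I am fairly confident that recording these patients as exon-level negatives risks false reassurance, so for now we should record only that no larger change was detected. Before moving on, we should reanalyse the existing data at a lower threshold, roughly 4 to 5 with three adjacent probes, passing new calls through the planned qPCR. We should also run known single-exon deletion and duplication carriers to establish whether those settings detect them.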